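"The injected skin is no worse than the saline site, so the formulation is gentle." This reading of a horse biopsy overlooks the preparation. Shaving and antiseptic scrubbing can cause microscopic ulcers that last for days, hiding further injury. Sampling untouched skin reveals how damaged the controls are.

More generally, two groups can agree because something done to both has already produced the outcome of interest.

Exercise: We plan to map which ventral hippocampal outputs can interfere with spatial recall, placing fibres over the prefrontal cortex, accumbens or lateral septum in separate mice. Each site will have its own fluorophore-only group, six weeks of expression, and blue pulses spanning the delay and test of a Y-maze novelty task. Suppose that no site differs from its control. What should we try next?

Solution: Every comparison rests on an illuminated group, with nothing equivalent to untouched skin. A shared procedure that drives the score to its floor makes effective and ineffective treatments indistinguishable. Here the light stands for the scrubbing, and lost preference for the ulcers. We might dismiss three pathways without having tested any.

With hippocampal fibres, delay-and-test light can flatten preference to 50% without any opsin, probably by visual distraction, although controls can reach 65% after sample-phase light. Suspect the same at these sites, and test each control group against chance before trying new targets. If preference is missing, shield the implants and compare tethered, opsin-free mice under no light and under each schedule. Shielding is unproven, and counts as successful only if clear preference returns with delay-and-test light. Failing that, consider novel-object recognition or rewarded alternation, which tax somewhat different processes but can reveal deficits with the light on.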